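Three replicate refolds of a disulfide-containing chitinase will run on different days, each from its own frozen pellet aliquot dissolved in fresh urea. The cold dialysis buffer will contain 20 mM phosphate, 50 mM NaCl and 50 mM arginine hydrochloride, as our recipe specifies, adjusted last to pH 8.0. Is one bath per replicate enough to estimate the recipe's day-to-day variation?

Ageing urea could make later runs differ, but each uses a fresh solution.

Adjusting pH last can cancel a useful shift caused by an additive, leaving the replicates to describe an unintended condition. Arginine free base, for instance, takes this buffer to pH 10–10.5, and that alkalinity may be part of what prevents aggregation. There must be a rise to cancel, however, and the hydrochloride produces none. Your adjustment simply delivers the intended buffer, so one bath per replicate will do.

1. Dissolve all the components, making the buffer independently for each run.
2. Adjust to pH 8.0 at the dialysis temperature.
3. Dialyse for about 16 hours, then for 8 hours in fresh buffer.
4. Report the mean and spread of total recovered activity.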